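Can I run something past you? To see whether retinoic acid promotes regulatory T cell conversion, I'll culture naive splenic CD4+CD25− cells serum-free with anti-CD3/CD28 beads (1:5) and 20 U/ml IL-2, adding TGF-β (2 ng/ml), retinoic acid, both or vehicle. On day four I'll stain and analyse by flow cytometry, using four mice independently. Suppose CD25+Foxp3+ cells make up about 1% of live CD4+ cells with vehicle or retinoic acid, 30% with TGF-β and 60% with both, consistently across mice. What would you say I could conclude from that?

The informative comparison is TGF-β alone against TGF-β plus retinoic acid. Starting cells, beads, IL-2 and medium are shared, and serum-free culture avoids the background TGF-β and retinoids that serum would supply. What need not cancel is the denominator, because the cultures may grow or survive differently.

Retinoic acid could, in principle, raise the percentage just by restraining Foxp3-negative cells. Starting from 30 positive and 70 negative cells, reaching 60% with no extra positives would require the negatives to fall to 20. That is a selective reduction of about 70%, halving the whole culture while leaving the positives untouched. Some effect on proliferation is plausible, but general slowing would affect both populations, and such strong selectivity is less likely than increased induction, given that retinoic acid signalling cooperates with TGF-β at the Foxp3 gene. Counting beads in the day-four samples would readily show whether the yield also rises.

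Another possibility is expansion of the few existing Foxp3-positive cells that escape CD25 depletion. These are present equally in every arm, however, and remain at about 1% with vehicle or retinoic acid despite stimulation and IL-2. Supplying the extra 30 percentage points would demand an enormous growth advantage within four days, and only with the combination. That is implausible. Activation alone also fails to explain the staining, since the equally stimulated vehicle cells remain negative and conventional mouse T cells show little activation-induced Foxp3.

The supported conclusion is that retinoic acid enhances TGF-β-driven generation of CD25+Foxp3+ cells from naive CD4+ cells, doubling their frequency, while being insufficient by itself at the dose tested. Increased conversion is the likeliest explanation. A claim of twice as many cells would need absolute counts, and calling them functional, stable regulatory T cells would need suppression and restimulation assays.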